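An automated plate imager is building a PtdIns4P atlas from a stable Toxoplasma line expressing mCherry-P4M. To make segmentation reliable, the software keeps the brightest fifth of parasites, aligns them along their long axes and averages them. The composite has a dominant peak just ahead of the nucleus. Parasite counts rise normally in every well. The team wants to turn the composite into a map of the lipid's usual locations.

Keeping the brightest parasites selects those carrying the most high-affinity probe. To see why that matters, write the background-corrected signal schematically as

S(x, c) = b(x, c) × L(x, c),

where x is position, c is probe level, b is labelling efficiency and L is the amount of PtdIns4P-bearing membrane.

The atlas needs L(x, 0), and averaging assumes that c changes only b. Yet abundant P4M also changes L: undersized vesicles bearing dense granule cargo pile up apically and mimic the Golgi, while growth continues. Lipid sequestration is the likely, unproven cause. Thus

L(x, c) = L(x, 0) + D(x, c).

The disturbance D occupies a similar position in each affected cell, so averaging preserves it. Because S vanishes without probe, finding the baseline requires an independent label.

Stain GRA3 in probe-bearing and probe-free wells. Sort cells into total-fluorescence bands, score cargo clustering in each, and average only bands matching the probe-free wells. Prefer the weaker GOLPH3 probe, screened identically. The resulting atlas supports pool locations, although their relative sizes remain uncertain.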